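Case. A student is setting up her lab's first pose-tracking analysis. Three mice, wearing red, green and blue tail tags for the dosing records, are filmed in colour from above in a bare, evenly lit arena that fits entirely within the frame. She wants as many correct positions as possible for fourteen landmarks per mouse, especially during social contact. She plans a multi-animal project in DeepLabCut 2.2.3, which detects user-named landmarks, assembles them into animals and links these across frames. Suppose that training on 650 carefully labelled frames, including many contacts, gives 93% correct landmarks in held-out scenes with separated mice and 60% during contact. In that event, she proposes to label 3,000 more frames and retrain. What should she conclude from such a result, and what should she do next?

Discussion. The fall from 93% to 60% suggests that the network recognises mouse anatomy but struggles when bodies meet. Lighting, clutter and animals leaving the frame are poor explanations in this arena. Too few contact examples is possible, but she already included many, so nearly five times as much additional labelling might buy little.

That leaves occlusion and assignment. More labels cannot make a hidden paw visible. Assignment can fail even for visible points, because the multi-animal pipeline first detects generic noses and paws, then decides which belong together. During contact, correctly detected points can be given to the wrong mouse or discarded. The scores alone do not separate these causes.

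Does she need that assembly step at all? The tags were put on for dosing records, but in colour video they also make each mouse visibly unique, and the same three are always in view. Since landmark names are hers to choose, the red mouse's nose and the blue mouse's nose can be different landmarks. A single-animal project with 42 landmarks would then learn position and identity together, with no assembly or linking stage in which to lose points. I know that the multi-animal mode also offers identity learning, but it still builds animals from generic detections, whereas this gives a direct estimate for every named point.

The main risk is that a tail tag is small and far from the nose. These networks draw on a wide area of the image, so it may well suffice, but tight huddles could defeat it. Fortunately, finding out requires only reorganising existing coordinates and retraining.

She should conclude that contact is the weakness, without yet blaming a shortage of labels. I would postpone the 3,000 frames and convert her 650 into that 42-landmark project, naming each point by tag colour and keeping greyscale or hue-changing augmentation off. She should score it on the same held-out contacts, counting missing and wrong-mouse points as errors. I think improvement is more likely than not, and I am confident it is the better next use of her time.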